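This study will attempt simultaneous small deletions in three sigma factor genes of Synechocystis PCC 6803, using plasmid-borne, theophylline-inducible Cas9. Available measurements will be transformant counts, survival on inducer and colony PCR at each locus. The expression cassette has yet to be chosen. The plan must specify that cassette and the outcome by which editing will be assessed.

The primary outcome will be PCR-confirmed loss of each wild-type allele in green, unbleached colonies after 10–14 days on 0.25 mM theophylline. Counts will be descriptive only, because good transformation can accompany poor editing and high survival does not prove failure.

We will express untagged Cas9 from Ptrc with its full leader and riboswitch B. Adding a degradation tag to limit leak leaves Cas9 rarely editing any of three simultaneous targets, probably through insufficient induced enzyme. Complete triple edits will be few even without the tag, so every candidate will be genotyped at all three loci before acceptance.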